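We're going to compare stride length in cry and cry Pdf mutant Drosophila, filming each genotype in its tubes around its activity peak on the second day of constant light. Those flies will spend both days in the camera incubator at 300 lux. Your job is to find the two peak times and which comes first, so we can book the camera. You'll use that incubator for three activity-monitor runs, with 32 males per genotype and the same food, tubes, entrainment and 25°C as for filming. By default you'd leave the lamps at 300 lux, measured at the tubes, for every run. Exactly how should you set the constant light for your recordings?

The recordings must predict when each genotype will peak under the filming conditions, so the light should be judged by whether those times will carry over.

Constant light normally makes flies arrhythmic through cryptochrome-dependent degradation of Timeless. Both genotypes here are cry mutants, so they largely escape that effect. Light still reaches the clock through the visual system, however, and can alter period and phase as well as directly stimulating or suppressing movement. Loss of PDF changes how the clock neurons respond and coordinate, so the peak times, and possibly their order, may depend on intensity. That would matter for a general claim about the two clocks, but these flies will be filmed at 300 lux. Any shift caused by that light belongs in the prediction, and dimming the lamps or testing several intensities would spend runs on conditions the filmed flies never meet.

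Lamps also produce heat, and equal lux from different sources need not look equally bright to a fly. Using the same incubator, lamps, tubes and 25°C setting reproduces both the spectrum and any warming. The monitor housing could cast some shade, but intensity is measured at the tubes, and its infrared beams are essentially invisible to flies. Food and entrainment are also matched.

Rhythms may damp without PDF, but the target is only the second day, and three runs of 32 males per genotype will show how broad and repeatable each peak is. There is therefore little risk that the default lighting will mislead the booking.

Leave the lamps continuously at 300 lux, measured at the tubes, for both days of all three runs, starting constant light at the same point in the entrainment cycle as for filming.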